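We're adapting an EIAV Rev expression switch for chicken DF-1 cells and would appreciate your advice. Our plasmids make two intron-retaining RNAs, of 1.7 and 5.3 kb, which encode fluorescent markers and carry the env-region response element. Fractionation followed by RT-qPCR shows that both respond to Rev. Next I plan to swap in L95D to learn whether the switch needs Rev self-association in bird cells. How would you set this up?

Change the mutant before you transfect. Plain L95D is defective in nuclear localization too, so it could shut off both RNAs whatever their need for self-association.

Build L95D with a C-terminal SV40 nuclear localization signal (NLS). It still multimerizes very poorly, but regains enough nuclear access to be informative. Expect somewhat less activity than wild type even on a tolerant RNA. E109K is an alternative that localizes normally, although its residual self-association can conceal a requirement.

Don't assume that this behavior carries over to chicken cells. Verify localization by immunofluorescence and weakened self-association by co-immunoprecipitation of differently tagged copies.

Then measure nuclear, cytoplasmic and total RNA at several Rev doses, giving each transcript its own wild-type and no-Rev comparisons. Your 1.7 kb RNA is a reasonable short control, while the 5.3 kb RNA is likelier to suffer because dependence tends to grow with length. A clearly larger deficit there supports dependence for that RNA alone. If both fail, suspect a generally defective protein before drawing conclusions about the switch.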